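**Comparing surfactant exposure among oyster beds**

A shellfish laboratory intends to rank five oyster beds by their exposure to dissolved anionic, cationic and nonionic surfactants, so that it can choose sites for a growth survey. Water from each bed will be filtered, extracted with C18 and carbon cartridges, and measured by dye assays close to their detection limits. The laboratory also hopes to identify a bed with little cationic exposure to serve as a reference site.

Each exposure figure begins as material caught on two sorbents, washed off with solvent, dried and redissolved. The dye responds to that final extract, so its handling affects the result. For at least one estuarine water, eluates that are united before drying read lower in every class than eluates measured individually and summed. Cationics sometimes disappear from the results. If this happens in the bay, an exposed bed could be chosen as the clean reference.

The essential precaution is to carry two extracts per sample all the way through the assays.

1. Run a known volume of filtered water through C18, catch the outflow, and run that through carbon. Process blanks alongside.
2. Elute each cartridge with 8 mL of acetonitrile. This amount is suitable for standards, although the complete procedure still needs confirming in seawater.
3. Dry each eluate in a separate vial and dissolve the residue in about 4 mL of water.
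4. Divide each extract into 1.1 mL for the anionic assay, 1.1 mL for the cationic assay and 1.5 mL for the nonionic assay.
5. Convert the readings to amounts per whole extract and subtract the corresponding blanks, since summing can otherwise count background twice.
6. Add the C18 and carbon amounts for each class, divide by the water volume, and compare replicate means among beds.

Interference persists within each extract. In standard mixtures, the anionic SDS can remove up to about four fifths of the signal from the cationic CTAC, and a fivefold excess hides it altogether. CTAC also raises nonionic readings. Other surfactants may act differently, but a low cationic value at a bed with anionics sets only a floor on exposure.

The laboratory should therefore compare beds using the summed values, and should decline to call any bed free of cationics where anionics are also detected.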